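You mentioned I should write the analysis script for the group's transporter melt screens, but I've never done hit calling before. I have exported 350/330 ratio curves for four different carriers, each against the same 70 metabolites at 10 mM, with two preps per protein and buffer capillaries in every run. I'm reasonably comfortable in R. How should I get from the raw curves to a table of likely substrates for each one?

Reduce each curve to a Tm, subtract the buffer Tm from the same run, and rank compounds that shift in both preps and are selective for one carrier.

- Build one long table with protein, prep, run, capillary, compound, temperature and ratio, and plot everything first.
- Smooth and differentiate with signal::sgolayfilt (m = 1, a window of about 2 to 3°C), then take the derivative peak within a sensible range for each protein. Flag weak or double peaks and odd starting ratios, which can mean compound fluorescence.
- Calculate ΔTm against the median of that run's buffers for the same protein and prep.
- Estimate noise for each protein and prep with mad() across all 70 shifts, since most compounds should be inactive.
- Shortlist a compound when both preps exceed three times that value. With two preps, I would skip p-values.
- Compare carriers in a heatmap rather than using a fixed cutoff, favouring compounds that leave the others within noise. Those that shift carriers with unrelated substrates probably act through pH, salt or another general effect. Glycine and alanine can nonspecifically add up to about 1°C to mitochondrial carriers at 10 mM, so they can top a screen that lacks the true substrate.

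Export one row per carrier and compound, giving both shifts, their mean, the other carriers' shifts, quality flags and the number of carriers hit. Report "no convincing candidate" where nothing is selective. List destabilisers separately, as they can bind too.

Check your Tm values against the instrument's for one run, and include a known substrate if you have one. Then titrate the best hits, alongside a carrier with a known, unrelated substrate, and test transport, because inhibitors also stabilise and some real substrates barely shift.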